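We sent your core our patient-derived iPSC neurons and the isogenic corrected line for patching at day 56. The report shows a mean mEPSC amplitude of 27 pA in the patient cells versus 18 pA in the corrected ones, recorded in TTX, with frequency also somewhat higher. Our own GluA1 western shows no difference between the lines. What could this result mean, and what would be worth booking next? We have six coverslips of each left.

The likeliest meaning is more AMPA receptors per synapse in the patient neurons. Your western doesn't contradict that, because total GluA1 misses redistribution to synapses and other subunits. The higher frequency may just reflect more events clearing the detection threshold. Differences in maturity or density could also contribute, so ask us for cell capacitance, series resistance and per-coverslip values.

I'd book three coverslips per line for mEPSCs before and after NASPM (50 to 100 µM). A larger drop in patient cells would implicate calcium-permeable, GluA2-lacking receptors. Use two for surface GluA1 staining with PSD-95 and synapsin, which assesses receptor content and synapse number, and keep one spare.

Run both lines together soon, blinded, and confirm in further independent differentiations before attributing the difference to the mutation.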